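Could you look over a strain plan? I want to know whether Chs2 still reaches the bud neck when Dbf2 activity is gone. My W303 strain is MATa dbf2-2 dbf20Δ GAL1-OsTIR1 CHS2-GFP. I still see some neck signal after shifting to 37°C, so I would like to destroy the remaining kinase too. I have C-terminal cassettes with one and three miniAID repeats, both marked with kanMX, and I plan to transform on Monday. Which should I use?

Use three repeats, but introduce CDC14-TAB6-1 first. Either cassette kills dbf2-2 dbf20Δ cells, even without auxin or galactose, because the tag further weakens their only source of an essential activity. Any colonies from Monday's transformation would probably be mistargeted or suppressed. The dominant CDC14-TAB6-1 allele loosens Cdc14's nucleolar anchoring, partly bypassing the step that Dbf2 promotes.

1. Cross in or integrate the bypass, and sequence it.
2. Add 3×miniAID-kanMX, selecting on YPD with G418 at 25°C. Confirm that the dbf2-2 mutations remain.
3. Spot clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.
4. Freeze independent clones, and choose your imaging time from a western blot time course.

Carry the bypass in every Chs2 control, since Cdc14 itself affects Chs2 trafficking, and match heat, sugar, auxin and cell-cycle stage. Depleted cells can still rebud, so monitor budding, DNA content and lysis. Combining heat with degradation needs its own pilot.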